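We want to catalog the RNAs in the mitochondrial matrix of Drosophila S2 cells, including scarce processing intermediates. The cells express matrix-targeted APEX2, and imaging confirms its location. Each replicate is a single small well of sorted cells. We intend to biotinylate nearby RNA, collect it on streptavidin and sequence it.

A quick catalog made with the customary 0.5 mM probe could mistake poorly labeled RNAs for absent ones. Captured copies equal copies present × fraction tagged × capture efficiency. With copies fixed, raise the tagged fraction: give 5 mM biotin-aniline for 30 minutes, then 1 mM peroxide for 10 seconds, and quench. This probe alone is well tolerated and keeps labeling local, whereas equally concentrated biotin-phenol tags distant RNA. Support comes from HEK293T cells, so test both doses in S2. Adopt 5 mM if recovery rises and the mitochondrial-to-nuclear recovery ratio holds.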